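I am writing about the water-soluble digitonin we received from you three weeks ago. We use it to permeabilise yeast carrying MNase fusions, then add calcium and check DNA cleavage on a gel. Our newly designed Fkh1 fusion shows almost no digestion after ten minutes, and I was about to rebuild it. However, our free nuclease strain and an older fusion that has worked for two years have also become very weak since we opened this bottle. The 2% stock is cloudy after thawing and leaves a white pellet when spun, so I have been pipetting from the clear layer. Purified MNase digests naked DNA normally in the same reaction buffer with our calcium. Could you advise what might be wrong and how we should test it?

The likeliest problem is that the digitonin has come out of solution, so the clear layer is too dilute to permeabilise your cells and let calcium in. This would explain why all three strains are weak while purified MNase works. Please hold off rebuilding the Fkh1 fusion.

Even water-soluble digitonin can precipitate on storage. Heat the whole stock, including the pellet, at 95 °C for about five minutes, mix until clear, and cool to room temperature. Since you have already removed liquid, its concentration is now uncertain, so also make a fresh 2% stock in hot water. Then test as follows:

1. Split one culture of your established fusion between the current clear layer, the reheated stock, the fresh stock and no detergent. Include a previous lot if you have one.
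2. Permeabilise for five minutes at 30 °C with a nominal 0.1% digitonin, also trying the fresh stock at 0.05% and 0.2%, as potency varies between lots.
3. Stain a little of each with propidium iodide or trypan blue, using heat-killed cells as a positive control. Aim for at least 90% staining.
4. Add calcium to your usual concentration, typically 2 mM, and run samples taken at zero, one, five and ten minutes on a gel.

If the fresh or reheated stock restores staining and cleavage, precipitation was the cause. Use the lowest concentration that works fully, freeze single-use aliquots at -20 °C, and reheat any that thaw cloudy. Make the working buffer on the day.

If the fresh stock will not clear, or staining stays poor at 0.2%, the lot itself is suspect. Please send us the lot number and your results so we can look into a replacement. If cells stain well but still do not cut, remake the wash buffers and check for EGTA carryover.

Once the controls recover, retest Fkh1 alongside them. A specific factor may give only modest smearing even when it works well.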